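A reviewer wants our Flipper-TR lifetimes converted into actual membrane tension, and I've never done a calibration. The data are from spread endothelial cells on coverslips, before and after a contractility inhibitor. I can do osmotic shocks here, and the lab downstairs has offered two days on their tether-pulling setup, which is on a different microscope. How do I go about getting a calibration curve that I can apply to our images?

Use matched osmotic conditions on both microscopes and plot mean lifetime against mean tether-derived tension. This gives an approximate calibration, but it may not transfer to your inhibitor, which can change cortex attachment and lipid packing. I'd therefore spend one tweezers day on the curve and the other measuring control and inhibited cells directly.

Run the FLIM first, at roughly 200, 250, 300 and 400 mOsm, to find a window after each shock when lifetime is reasonably stable. Match that timing, temperature, cell batch and Flipper staining downstairs, and keep your original FLIM settings and fitting. Measure apical membrane, where you pull tethers. Membrane adhered to glass tends to read shorter than free membrane, so an apical curve could underestimate tension in basal images. If yours are basal, record both planes to check the offset, and calibrate and convert basal values excluding the outer 2 µm, where free membrane mixes in.

Aim for eight to ten cells per condition, using concanavalin A beads tested beforehand, and record the plateau force f at constant tether length. Apparent tension is f²/(8π²κ). State your assumed bending rigidity κ, typically 1 to 3 × 10⁻¹⁹ J. Fit only the linear range, with errors on both axes, because the hypertonic response may differ.

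If the inhibitor data fall on that curve, convert your regional averages to apparent tension with confidence intervals. Otherwise, report lifetimes and tether forces separately, which still answers the reviewer. If your inhibitor is blebbistatin, check a drug-only sample, because it fluoresces and is phototoxic under blue light.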